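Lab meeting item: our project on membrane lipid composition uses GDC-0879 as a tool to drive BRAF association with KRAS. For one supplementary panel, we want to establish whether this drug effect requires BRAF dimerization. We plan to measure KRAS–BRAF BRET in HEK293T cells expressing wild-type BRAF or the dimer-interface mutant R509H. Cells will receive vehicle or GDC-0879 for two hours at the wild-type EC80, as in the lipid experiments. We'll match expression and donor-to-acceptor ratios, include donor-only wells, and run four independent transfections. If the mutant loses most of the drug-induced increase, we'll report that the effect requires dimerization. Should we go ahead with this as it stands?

The wild-type EC80 suits the lipid experiments because it was calibrated on the protein they use. Carrying it over to R509H assumes that the same concentration occupies the mutant to a similar extent, so I need to decide whether that is plausible.

Matched expression and donor-to-acceptor ratios deal with the main BRET artefacts, donor-only wells supply the background, and four transfections should resolve a large loss. Vehicle wells will expose any change in basal KRAS binding. None of these tells me about drug occupancy.

R509 lies outside the ATP pocket, which initially seems reassuring. However, the dimer interface is coupled to the αC helix, and GDC-0879 binds the αC-in conformation that dimerization stabilizes. If drug binding favours dimerization, thermodynamic linkage requires dimerization to favour drug binding. Weakening the interface can therefore lower apparent drug affinity. Meanwhile, a drug-bound monomer might still associate with KRAS, because changing the kinase conformation could release the autoinhibited regulatory region.

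How much would that matter? For a simple hyperbolic response, the EC80 is four times the EC50. An illustrative tenfold loss of potency would take the response from 80% to about 29% of an unchanged maximum. I don't know the actual shift, but that one would erase most of the increase and meet the reporting criterion even though the mutant could respond fully.

The single-dose design therefore carries a real risk of a false mechanistic claim, and I would replace it with full dose-response curves for both proteins, extending as high as solubility and cell health allow. A right-shifted curve reaching a similar plateau would argue that the interface affects potency without being required. I would report a requirement for an intact dimer interface only if the mutant's response stays much smaller at its plateau, leaving the question open if the curve is still rising.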